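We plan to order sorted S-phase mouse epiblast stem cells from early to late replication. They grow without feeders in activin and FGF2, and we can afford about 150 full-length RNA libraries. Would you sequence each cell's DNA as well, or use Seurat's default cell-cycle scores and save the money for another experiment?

Feeder contamination would normally come up first, but your cultures have none.

The cheaper route assumes that genes which report a process in one cell type also report it in another. When they don't, a method with a default answer keeps returning that answer without warning.

Seurat learned its genes from human tumors and defaults to G1. Among S-phase mouse embryonic stem cells it can give that label to a majority, where chance suggests a quarter, leaving a few early cells as S and a few late ones as G2/M. Species or cell-type mismatch is probably responsible. For epiblast cells this is only a suspicion, but you risk losing the middle of your trajectory.

I would sequence the DNA, at about four million reads per cell with G1 controls. Calculate each cell's replicated fraction and see whether partly replicated cells are being called G1. Even embryonic stem cell markers may not carry over, so fit your own against that fraction in cells at 10–90%, and check that a diffusion map built from them follows replication.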